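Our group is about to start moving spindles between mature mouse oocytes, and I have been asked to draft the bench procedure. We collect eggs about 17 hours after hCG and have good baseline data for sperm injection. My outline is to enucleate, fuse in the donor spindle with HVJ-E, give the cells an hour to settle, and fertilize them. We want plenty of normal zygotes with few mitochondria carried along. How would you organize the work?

Move fertilization to the beginning and drop the settling period. Even with HVJ-E, the exchange can wake an egg from metaphase II arrest, so your outline gives meiosis an hour to advance without sperm. A newly fused membrane may also withstand injection poorly. Injecting beforehand can preserve roughly your baseline fertilization, provided the exchange follows promptly. The effect of a delay is unknown, so take only a few eggs at a time.

1. Deliver sperm into the recipient while it is still intact, steering clear of its spindle.
2. Put it directly into cytochalasin B at 2.5 µM (1.2 µg/mL) for 5–10 minutes. Keep the dose low, as leftover drug can stop the polar body from emerging.
3. Enucleate it using a pipette with a 15 µm bore.
4. Take up the donor spindle in a 12 µm pipette. In 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2, ease the cytoplasm out at each end in turn and swing it away, leaving the membrane whole.
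5. Without waiting, dip half the karyoplast in HVJ-E for 40–60 seconds. Pass it through the zona and keep it pressed to the egg for 3–5 minutes.
6. Once it fuses, rinse extensively and culture.

Your success rate is the share of reconstructed eggs showing both two pronuclei and a second polar body. For carryover, use digital PCR and divide the spindle donor's mitochondrial DNA copies by all copies.

Other groups have had mixed outcomes, so confirm this before making it standard. Run your outline and this version side by side at equal oocyte age, with roughly 80 eggs each, plus injection-only controls. The evidence for activation is only qualitative, so also stain tubulin and DNA in some rested eggs just before injection and look for anaphase. Younger eggs may benefit less, and none of this establishes clinical safety.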